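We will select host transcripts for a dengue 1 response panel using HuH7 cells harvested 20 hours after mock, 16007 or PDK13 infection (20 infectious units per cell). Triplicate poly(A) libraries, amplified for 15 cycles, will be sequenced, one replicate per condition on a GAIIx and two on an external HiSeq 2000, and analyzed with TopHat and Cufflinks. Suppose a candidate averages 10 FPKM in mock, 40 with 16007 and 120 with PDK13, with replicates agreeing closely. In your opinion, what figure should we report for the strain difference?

Report the transcript as about threefold higher with PDK13 than with 16007 at 20 hours, a log2 fold change of about 1.6. This is 120 divided by 40 FPKM. For context, give the inductions over mock, which are fourfold for 16007 and twelvefold for PDK13.

The use of two sequencers could distort this comparison if one strain had been run mainly on one machine. Here every condition has one GAIIx and two HiSeq replicates, so any platform bias for this transcript is shared and largely cancels in the ratio. FPKM accounts for differences in depth, and the close agreement among replicates, which span both instruments, shows that any remaining effect is small beside a threefold change.

The values are also comfortably above the low-abundance range where ratios become unstable, and all libraries had the same amplification. Accompany the figure with the replicate spread and the adjusted p-value from the direct strain comparison. This transcript is a sound candidate for the panel.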